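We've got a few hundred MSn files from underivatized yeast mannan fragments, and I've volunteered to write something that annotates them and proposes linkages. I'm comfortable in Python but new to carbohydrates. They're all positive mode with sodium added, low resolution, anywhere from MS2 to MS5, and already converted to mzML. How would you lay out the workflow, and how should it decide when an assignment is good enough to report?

I'd use rules to eliminate candidate structures, so every call is traceable.

1. Read files with pyteomics, average replicate scans and build trees from precursor paths.

2. Assign compositions within 0.3 to 0.5 m/z. Sodiated chains of n mannoses fall at 162.053n + 41.000.

3. Enumerate candidates with 1-2, 1-3 and 1-6 linkages, including branches.

4. Score reducing-end losses. Typically, 120 suggests 1-2, 90 at five times each other loss suggests 1-3, and 60, 90 and 120 together suggest 1-6. Score 1-6 by path: normally about 5:3.5:1, but nearer 4:6:1 just after a 3,6-branch loses its 3-arm, mimicking 1-3 or a mixture. Ratios may vary, so calibrate on mannobiose and branched standards from your instrument.

5. Report a linkage when its diagnostic ions reproducibly exceed about five times noise and competing candidates fit clearly worse, tuning that margin on known samples. Otherwise, list the surviving candidates or composition alone.

Fragments from opposite ends can share a mass, so track every possible origin and allow for mixtures.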